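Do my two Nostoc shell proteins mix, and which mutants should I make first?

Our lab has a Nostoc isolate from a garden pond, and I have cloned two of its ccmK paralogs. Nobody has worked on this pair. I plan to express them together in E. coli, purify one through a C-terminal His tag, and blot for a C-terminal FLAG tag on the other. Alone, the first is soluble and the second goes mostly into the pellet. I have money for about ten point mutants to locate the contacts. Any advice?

Screen all four combinations of tag positions with the wild-type proteins, alongside a bait-with-bait control, before you buy any mutants.

Two C-terminal tags are a natural choice, since CcmK proteins generally tolerate them better, but they can make a real association look marginal. In Synechocystis, that design suits CcmK1 with CcmK2 yet underreports CcmK3 with CcmK4. C-terminally tagged CcmK4 seems to get clipped, and same-end tags give weaker signals, so that pair calls for N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. This knowledge is qualitative and the same-end effect is unexplained, so your Nostoc proteins may prefer something else.

First, make N-tagged and C-tagged versions of each protein and express them singly. Note insolubility and any extra bands. Do not drop the protein that pellets, because its partner may bring it into solution.

Second, co-express the bait and partner in parallel as N/N, N/C, C/N and C/C. Start with a separate T7 promoter and terminator for each gene, growth at 37°C, and three to four hours of induction with 0.2 mM IPTG.

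Third, add a culture making both His-tagged and FLAG-tagged copies of your soluble bait. Its eluate shows how bright the band is when subunits mix efficiently.

Fourth, purify everything identically and inspect a stained gel before the FLAG blot. An aggregation-prone partner can take the bait into the pellet, and a blank lane with no bait is no evidence of incompatibility.

Finally, build your mutants in whichever arrangement gives plenty of intact bait and the strongest partner band. If the parent is already faint, you will struggle to tell a mild defect from a complete one.

A positive blot shows co-purification. To claim mixed hexamers, select the hexamer by native mass spectrometry and break it into its monomers. Even that will not tell you whether it enters Nostoc carboxysome shells.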